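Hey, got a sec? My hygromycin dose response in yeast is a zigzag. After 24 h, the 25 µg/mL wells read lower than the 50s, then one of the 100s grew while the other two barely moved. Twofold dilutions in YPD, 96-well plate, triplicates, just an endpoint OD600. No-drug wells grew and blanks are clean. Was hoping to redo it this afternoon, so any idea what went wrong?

My best bet is uneven settling or clumping of the cells, which can scramble a single OD read, followed by a slip or poor mixing in the dilution series. If you still have the plate, look at it from underneath. Separate colonies in unshaken no-drug wells suggest too thin an inoculum, which makes the reading depend on where they lie in the beam. Then pipette each well up and down, pop any bubbles and reread it. If the zigzag smooths out, it was the read and you may not need a repeat.

If all three 25s are still below the 50s, suspect the dilutions or swapped columns. If the triplicates are just scattered, an uneven inoculum is likelier, since yeast settle in a reservoir within minutes. Check whether the odd wells were on the edge too, where evaporation matters.

The lone grower at 100 may be a separate thing. That dose can be near the inhibitory threshold, where a clump, a few extra cells or a resistant mutant lets one well take off. It could also have missed its drug. Streak it beside the parent on YPD with 200 to 300 µg/mL hygromycin. If only the well's cells grow, you have a resistant variant or a contaminant, and a microscope will reveal bacteria.

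For this afternoon, make each concentration at 2× in tubes, vortexing and changing tips at every step. Aim for final doses of 0, 12.5, 25, 50, 100, 200 and 400 µg/mL. Use one batch of YPD, because hygromycin's potency depends on pH and salt. Vortex a growing culture, dilute it to OD 0.02, and add 100 µL to 100 µL of drug, remixing the reservoir before each transfer. Pipette gently three to six times to mix. The resulting OD 0.01 in 200 µL usually gives an even lawn in flat-bottom wells. Use four replicates in the inner wells, fill the perimeter with medium, and incubate at 30 °C. Leave the plate still unless your shaker keeps yeast fully suspended, since agitation can otherwise gather them into clumps.

Read at about 16 to 18 hours as well as 24, resuspending first, since partly inhibited wells can catch up. If just one borderline dose still splits, that's normal, so take the MIC as the lowest dose at which every replicate stays clear.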